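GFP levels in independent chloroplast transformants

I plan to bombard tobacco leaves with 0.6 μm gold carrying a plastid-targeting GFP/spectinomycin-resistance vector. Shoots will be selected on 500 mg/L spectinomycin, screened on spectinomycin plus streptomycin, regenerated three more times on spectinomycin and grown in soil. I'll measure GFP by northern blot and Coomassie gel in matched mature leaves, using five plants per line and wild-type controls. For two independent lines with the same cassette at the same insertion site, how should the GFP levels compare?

I start with what this method relies on: leaves that regenerate repeatedly, plastids that integrate DNA by homologous recombination, and sensitivity to spectinomycin that lets transformed genomes take over. It was established in tobacco, so this material has all those properties. Targeted insertion also removes the position effects that scatter nuclear transformants, and plastids lack the gene silencing that affects nuclear transgenes.

My main concern is that a leaf cell holds thousands of plastid genomes, and resistance does not require every copy to be transformed. A mixed line could express less GFP and segregate once selection stops in soil. To create a twofold difference, though, one line would need to retain something like half its genomes as wild type, assuming expression follows dosage. Three further regenerations under selection impose repeated bottlenecks and normally bring tobacco to homoplasmy. A residual few percent would be lost within the precision of a northern blot or Coomassie gel, so I do not expect this to change the comparison.

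I also wonder about spontaneous spectinomycin-resistant shoots, which do arise through plastid 16S rRNA mutations and would make no GFP. These remain sensitive to streptomycin, whereas the usual aadA marker protects against both drugs, so the planned screen deals with them.

I therefore expect the two lines to have essentially the same GFP transcript and protein levels in matched mature leaves, with differences comparable to those among plants of one line, roughly tens of percent at most, and no GFP in the wild type. Coomassie quantification will need a distinct band near 27 kDa, which generally means roughly 1% of soluble protein or more. A routine Southern blot would document correct insertion and homoplasmy, and the plan can proceed as written.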